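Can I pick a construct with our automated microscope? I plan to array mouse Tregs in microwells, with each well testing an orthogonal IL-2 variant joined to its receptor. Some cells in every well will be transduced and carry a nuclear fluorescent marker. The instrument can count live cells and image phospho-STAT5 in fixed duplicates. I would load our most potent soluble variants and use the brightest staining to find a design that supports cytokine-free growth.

That quick ranking could reward a fusion that signals once but sustains cells poorly, while omitting the one that works. In mouse Tregs, a weak soluble IL-2 variant can outperform a potent one after tethering, although nobody knows why.

Give wells to both weak and potent variants, each across several linkers. After removing cytokine, count the marked fraction of live cells and divide its day-five value by its day-one value. Use the fixed duplicates to look for phospho-STAT5 in unmarked cells. Pick the largest ratio among designs that leave those cells unstimulated.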